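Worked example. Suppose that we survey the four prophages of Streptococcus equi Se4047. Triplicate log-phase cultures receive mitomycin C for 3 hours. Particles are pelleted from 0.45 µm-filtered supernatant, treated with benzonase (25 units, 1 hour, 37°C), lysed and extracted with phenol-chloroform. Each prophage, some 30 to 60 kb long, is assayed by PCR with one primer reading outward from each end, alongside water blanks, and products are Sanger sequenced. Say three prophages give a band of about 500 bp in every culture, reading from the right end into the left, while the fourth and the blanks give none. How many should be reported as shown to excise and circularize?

Follow the template from the chromosome onward. While a prophage is integrated, your primers point away from each other into host DNA. Excision joins its ends into a circle, bringing the primers face to face across attP. That junction is copied during replication and normally lies within the packaged DNA, even though the molecule in the capsid is linear. It then passes the filter, pellets with the particles, is protected from benzonase and is released by extraction.

Some chromosomal DNA could survive the digestion, but a single integrated copy cannot give this product, however much remains. It would take tandem integrated copies to create the same junction, and the finished Se4047 genome gives no reason to expect those. Mispriming would not give a sequence running cleanly from the right end into the left in every culture.

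The losses along the way matter for the negative result. A circle that formed but was never packaged would be discarded with the cells or digested by benzonase. That is quite plausible for a defective prophage, and weak induction or a failed primer pair would look the same. None of these undermines the positives.

Report three as shown to excise and circularize. Describe the fourth as not detected in the particle fraction under these conditions, without calling it incapable of excision. To pursue it, test total DNA from induced cells for both its circular junction and the empty chromosomal attB site.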